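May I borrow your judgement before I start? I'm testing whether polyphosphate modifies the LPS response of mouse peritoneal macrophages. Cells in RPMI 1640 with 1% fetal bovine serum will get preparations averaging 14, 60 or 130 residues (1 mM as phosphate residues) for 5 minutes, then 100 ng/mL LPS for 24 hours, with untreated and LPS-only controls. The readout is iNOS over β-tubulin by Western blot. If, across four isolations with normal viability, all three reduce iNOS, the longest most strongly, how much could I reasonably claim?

The material starts as three stocks matched for phosphate residues, giving roughly 71, 17 and 8 µM chains for the 14-, 60- and 130-residue preparations. Some residues could already be free orthophosphate, and serum or macrophage phosphatases could release more over 24 hours, so the active substance might conceivably be the monomer. However, RPMI 1640 already contains about 5.6 mM orthophosphate. Even complete hydrolysis would raise this by only about 18%, and contamination of a few percent would add under 1%. iNOS induction would have to be extraordinarily sensitive to phosphate for this to matter. Breakdown from the ends should also release phosphate fastest from the shortest preparation, which has the most ends, predicting the opposite ranking.

Chains that remain intact can bind proteins, attach to or enter cells, or complex calcium and magnesium, each present at about 0.4 mM. Cation binding could be appreciable, but the total charge is nearly equal across preparations, so simple depletion is a poor explanation for a clear difference between 60 and 130 residues. It remains a possible contributor to how the polymer acts.

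At harvest, residual polyphosphate is mostly left behind in the medium, along with any detached cells, while iNOS and tubulin pass together into the lysate and onto the blot. With normal viability, selective cell loss is unlikely to distort their ratio. The final number therefore reflects accumulated iNOS protein, the balance of its synthesis and degradation.

The reasonable claim is that polyphosphate at 1 mM residues suppresses LPS-induced iNOS protein in these macrophages, with longer chains more effective at equal residue concentration. Orthophosphate is not a credible explanation, and a matched phosphate control would only be confirmatory. Claims about a particular receptor, transcription, nitric oxide output or the LPS response as a whole would need their own measurements.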